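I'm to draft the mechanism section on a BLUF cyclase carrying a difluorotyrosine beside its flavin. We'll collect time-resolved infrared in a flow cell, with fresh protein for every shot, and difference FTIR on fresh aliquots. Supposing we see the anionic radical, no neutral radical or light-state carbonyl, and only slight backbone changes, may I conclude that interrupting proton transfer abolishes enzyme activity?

A referee might first suspect cumulative photodamage, but we'll always be looking at fresh protein. The weaker link is my move from "too little to see" to "too little to matter". An inflow below detection can fill a reservoir that drains slowly. And measuring only the change in its level won't tell me how full it was.

The reservoir here is signaling protein, which may take seconds to relax. Undetected photochemistry could feed it under continuous light, and a lit-like dark population could keep it partly full while shrinking the FTIR bands. I might claim that a step is essential when I've neither fully blocked it nor lost activity.

So I may not. These spectra are compatible with near-wild-type kcat/KM, even if that account of why is only probable. For now my draft will say, "We detected no light state and little backbone change; activity under continuous illumination remains to be determined."

Before writing more, I'll request visible spectra under prolonged light, treating any small red shift as a lead. The claim itself must wait for illuminated ATP saturation curves and absolute dark rates, each measured alongside wild type.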